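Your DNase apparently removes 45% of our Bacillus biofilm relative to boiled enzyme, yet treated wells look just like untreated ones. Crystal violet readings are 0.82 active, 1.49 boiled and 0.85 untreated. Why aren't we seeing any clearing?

You aren't seeing clearing because the DNase has removed little or nothing. Active enzyme at 0.82 is essentially the same as untreated at 0.85. The 45% comes from the boiled control reading abnormally high, so it shouldn't be reported as removal.

Most likely, boiling aggregated the protein, which settled and took up crystal violet, especially if the preparation is concentrated or contains a carrier such as BSA. Alternatively, the boiled material stimulated biofilm growth, or those wells sat on a drying edge.

Run one plate with active enzyme, boiled enzyme and buffer alone, each with and without bacteria, mixed across interior wells. Staining in cell-free boiled wells means precipitate, a rise only with bacteria suggests extra growth or trapped aggregates, and no rise points to position. Use matched buffer as your main control, and spin down any heated enzyme before use.

Also check that the enzyme digests DNA in your medium, using a gel. DNase I needs magnesium and calcium, so try 100 µg/mL with about 2.5 mM and 0.5 mM respectively, both from inoculation and on established films. Mature Bacillus biofilms rely largely on polysaccharide and protein, so yours may simply be insensitive by the time you treat them.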